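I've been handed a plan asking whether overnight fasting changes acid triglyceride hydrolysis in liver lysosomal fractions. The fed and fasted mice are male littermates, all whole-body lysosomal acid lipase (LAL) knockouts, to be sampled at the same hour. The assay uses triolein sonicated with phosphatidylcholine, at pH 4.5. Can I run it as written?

Daily rhythms could confound a fasting experiment, but the shared sampling hour deals with that. I pause longer over the one-phospholipid emulsion, because stripped-down surroundings can understate an enzyme that relies on what was left out. LAL needs negatively charged phospholipids, and with phosphatidylcholine alone, wild-type liver can look no more active than knockout. For that comparison I would add phosphatidylinositol.

But LAL has to be present to be underestimated, and neither of my groups makes any. Whatever I measure comes from other acid lipases, for which phosphatidylcholine alone is appropriate.

So the plan stands. I'll sonicate 300 µM triolein with 45 µM phosphatidylcholine, add 5% fatty-acid-free albumin, and incubate with 50 µg protein for an hour at 37 °C.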